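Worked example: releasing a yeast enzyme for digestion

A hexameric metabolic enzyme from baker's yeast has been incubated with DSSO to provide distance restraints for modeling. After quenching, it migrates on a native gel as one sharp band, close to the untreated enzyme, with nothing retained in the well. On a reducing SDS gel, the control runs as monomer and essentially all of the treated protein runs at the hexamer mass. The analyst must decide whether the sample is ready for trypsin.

A native gel can mislead when a treated complex contains a weak interface that the reagent has left unbridged, as may happen at small or lysine-free contacts. Such a complex may separate during the run although it is intact in solution. New subcomplex bands therefore call for size-exclusion chromatography before a batch is discarded.

Here there are no such bands, and the hexamer survives both SDS and reductant. Its subunits are covalently connected, so electrophoresis cannot pull them apart. The monomeric control shows that the connections came from DSSO, and neither gel suggests larger aggregates. The routine gel assessment is sufficient, and the sample should be released.

Denature, reduce, alkylate and digest the protein in the normal way. Because the chains are identical and no treated monomer band is available for comparison, leave the intrasubunit or intersubunit origin of most links open. Measure both possibilities on any existing structure, expecting most links to have an assignment within about 26 Å between alpha carbons.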